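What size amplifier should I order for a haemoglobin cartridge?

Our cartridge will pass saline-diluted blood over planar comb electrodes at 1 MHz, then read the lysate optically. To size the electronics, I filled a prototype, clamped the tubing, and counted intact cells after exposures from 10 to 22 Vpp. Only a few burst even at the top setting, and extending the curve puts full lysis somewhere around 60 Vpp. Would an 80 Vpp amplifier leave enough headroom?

Remeasure before ordering, because clamping probably inflated that estimate. Without flow, negative dielectrophoresis parks cells over the electrode centres, where the field is weak. Moving cells cross the strong edge fields and may need only around 20 Vpp, depending on geometry.

Pump continuously, apply 22 Vpp, and compare outlet with inlet after several transit times. If cells enter without exiting or accumulating, descend in 1 V steps until survivors appear. Start near 1 mm/s and repeat up to your cartridge's speed, rejecting runs nearing 50 °C. Size the amplifier from that speed's threshold.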